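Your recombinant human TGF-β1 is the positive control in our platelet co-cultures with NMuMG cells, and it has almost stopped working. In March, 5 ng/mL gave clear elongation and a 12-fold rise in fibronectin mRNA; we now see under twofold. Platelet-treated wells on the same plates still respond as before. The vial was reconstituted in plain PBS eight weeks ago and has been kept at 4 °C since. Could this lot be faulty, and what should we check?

Storage is a much likelier cause than a faulty lot, assuming this is the lot that worked in March. TGF-β1 is poorly soluble at neutral pH and sticks to plastic, so eight weeks at 4 °C in PBS without carrier could remove most of its activity. The continued platelet response suggests your cells are fine.

Reconstitute a fresh vial according to its datasheet. For most preparations, that means sterile 4 mM HCl with 0.1% BSA, at 20 µg/mL or more, although some specify citric acid. Freeze single-use aliquots in low-binding tubes at −80 °C and dilute into medium containing serum or BSA just before use. Don't rely on rescuing the old stock.

To confirm, run old and fresh material side by side at 0.2, 1 and 5 ng/mL, with vehicle and platelet controls. Phospho-SMAD2 at one hour gives the quickest answer, while elongation and fibronectin at 24 to 48 hours let you compare with March.

If only the fresh vial works, storage explains it. If both are weak, recheck the dilution calculations and try another lot alongside early-passage cells. Should the other lot work where a freshly prepared vial of this one fails, send technical support the lot number, reconstitution details and comparison data, and request a replacement.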